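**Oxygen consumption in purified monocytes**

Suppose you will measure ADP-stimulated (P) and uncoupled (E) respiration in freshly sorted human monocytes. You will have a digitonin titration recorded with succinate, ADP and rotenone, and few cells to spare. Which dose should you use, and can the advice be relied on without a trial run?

The logic of comparing doses carries over, but no dose can be trusted untested. The pattern is known only in unfrozen, mixed PBMCs.

1. Don't adopt the titration peak automatically. The PBMC response is biphasic, and limited evidence indicates that its peak dose is excessive, putting E below P.
2. Run healthy monocytes through the full assay at a candidate dose and a lower one, to see whether they behave likewise.
3. Check oligomycin and FCCP if E stays well below P throughout, since either could suppress it.
4. Because depressed rates can also match, keep the dose where P and E are closest and both high.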